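Troponin, I read, can be high in a mouse's blood hours after a harmful dose, while the animal looks perfectly well. Days later the mouse is ill and its heart damaged, yet this injury marker reads normal. Probably the leak has slowed and the protein has been cleared.

What I take from this is that a negative result covers only the moment sampled, because evidence of an event can expire.

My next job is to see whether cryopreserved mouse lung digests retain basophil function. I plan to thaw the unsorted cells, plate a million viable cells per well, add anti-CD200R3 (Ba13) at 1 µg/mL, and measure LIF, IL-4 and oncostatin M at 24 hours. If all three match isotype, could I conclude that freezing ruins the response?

I'd also be drawing a negative from one distant time point, by which a transient could have passed. The antibody is my dose, the next-day harvest my late bleed, and LIF my troponin. In fresh digests its rise can be visible at three hours and over by 24, though I can't say that clearance is why. I might blame the freezer for an ordinary decline.

The comparison doesn't cover IL-4 and oncostatin M, which last. But even fresh lung basophils can release none of the three in response to this dose of Ba13, despite expressing Cd200r3. That remains unexplained, and reports conflict, so I must check it myself.

I'll first test fresh cells with Ba13 and with anti-FcεRIα (MAR-1), both at 1 µg/mL and without priming, against isotypes at three and 24 hours. MAR-1 should raise all three early. If it does, I'll compare fresh and frozen cells using MAR-1 and a three-hour harvest.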